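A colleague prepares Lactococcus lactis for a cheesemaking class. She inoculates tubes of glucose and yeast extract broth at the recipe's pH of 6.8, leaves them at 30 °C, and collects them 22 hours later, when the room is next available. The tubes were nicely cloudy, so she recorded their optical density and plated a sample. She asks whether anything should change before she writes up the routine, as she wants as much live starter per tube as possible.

The routine is tidy, but the starting pH deserves a test. A recipe's pH usually suits rapid growth, whereas she needs survival at hour 22. Lactococci turn glucose into lactic acid and then sit in it for hours. A more alkaline start may absorb some of that acid and leave more live cells, even if growth begins slowly. Cloudiness will not reveal this, since dead cells scatter light too.

She should autoclave and cool the broth, keep one portion at 6.8, and raise others to 7.5, 8.0 and 8.5 with 1 M NaOH. After matching the volumes and filtering at 0.22 µm, she should inoculate them equally. At 22 hours, she should measure the final pH and plate dilutions, calculating CFU/ml as colonies × dilution factor ÷ ml plated. The write-up should specify whichever start gives the highest count across three separate days.

This reasoning is borrowed from Haemophilus influenzae, where an alkaline start can roughly quadruple overnight live counts. Only her own plates can show whether her starter benefits.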